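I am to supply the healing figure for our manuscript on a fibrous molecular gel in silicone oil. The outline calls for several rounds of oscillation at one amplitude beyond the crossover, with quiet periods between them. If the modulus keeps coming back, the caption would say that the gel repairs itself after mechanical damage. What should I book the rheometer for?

That caption promises more than one amplitude can deliver. These gels can flow at 100% strain and return almost to full stiffness, but manage only about a tenth of their measured G′ after a long stretch at 700%. Being beyond the crossover won't tell me that I have been rough enough.

I need a sweep to locate a linear monitoring strain, then four fresh samples, two for 100% and two for a harsh level, say 700%. If three rounds of ten minutes on and fifty minutes recovering at 1 Hz prove practical, I'll use them for all four. Every result will be 100 × recovered G′ / original G′. Comparing each round with the last would disguise a steady slide.

I'll also watch the rim. If slip, tearing or lost material lies behind a poor result, I would be wrong to describe network damage, so a big drop means repeating at another gap. Only if it remains similar with a sound rim will I call it the gel's own.

I'll book time for both amplitudes and put both, with timings, in the figure.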